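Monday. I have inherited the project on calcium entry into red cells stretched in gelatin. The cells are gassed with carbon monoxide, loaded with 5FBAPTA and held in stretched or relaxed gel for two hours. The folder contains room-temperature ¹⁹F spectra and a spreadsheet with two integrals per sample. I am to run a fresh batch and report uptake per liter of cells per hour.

These signals arise when incoming calcium binds trapped chelator and moves its resonance from 0 to about 5.8 ppm. Some of that complex apparently sticks to protein, though, giving a line around 7.3 ppm that is too wide to see at 20 °C. The spreadsheet could therefore be overlooking roughly a third of the captured calcium.

I can keep the incubation temperature, but I must change the readout. I'll remove the gelatin and rinse with calcium-free saline, since leaked chelator interferes near 5.5 ppm and outside calcium would bind after lysis. Then I'll freeze-thaw the cells and collect relaxed spectra at 37 °C, making sure baseline correction spares the wide line.

My bound fraction will be the 5.8 and 7.3 ppm areas together, divided by all three areas. I'll multiply by total chelator per liter of cells, calibrated with a potassium salt spike, subtract the time-zero value and divide by two hours. The relaxed gels get identical treatment.

The protein explanation is only inferred, so I'll check that three peaks account for the chelator loaded.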